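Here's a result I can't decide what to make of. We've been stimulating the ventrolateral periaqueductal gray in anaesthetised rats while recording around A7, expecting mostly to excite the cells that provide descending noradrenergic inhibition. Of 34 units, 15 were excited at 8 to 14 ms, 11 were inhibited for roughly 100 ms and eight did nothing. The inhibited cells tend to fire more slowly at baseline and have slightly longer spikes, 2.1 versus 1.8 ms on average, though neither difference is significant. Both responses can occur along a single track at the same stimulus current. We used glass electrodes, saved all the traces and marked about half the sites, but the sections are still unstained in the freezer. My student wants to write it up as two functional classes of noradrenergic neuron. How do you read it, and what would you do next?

I read it as two response patterns in unidentified neurons. A7 cells are scattered among non-noradrenergic ones, and the periaqueductal gray projects to both, so a mixed population is my bet, perhaps with excited interneurons inhibiting noradrenergic cells. Opposite responses along one track make stimulation differences unlikely, but your rate and width data don't establish classes.

1. Stain the sections for tyrosine hydroxylase or dopamine beta-hydroxylase, and map sites blind to response. Segregation would support different populations, although overlap won't establish shared identity.

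2. Remeasure averaged spikes, also blind. A disproportionately late trough marks noradrenergic candidates better than total duration or a notch. Filter at 0.3 to 3 kHz, orient the main peak upward and divide onset-to-trough time by onset-to-zero-crossing time. Cells above about 1.7 are candidates if they lie among stained neurons. The cutoff is provisional, so check for a gap in your ratios.

3. Check the excited units for antidromic activation, suggested by nearly fixed latency. Your traces may contain chance collisions, where a spontaneous spike just before the stimulus abolishes the evoked one.

4. Re-examine the histograms. Noradrenergic cells pause after excitation and can inhibit their neighbours, so a similar 100 ms pause in excited cells would suggest a continuum. Slow nonresponders may simply have too few spikes to reveal inhibition.

5. If you can record more, label juxtacellularly with Neurobiotin, aiming for five to ten recovered cells per response type. Two noradrenergic classes requires enzyme-positive cells in both. Clonidine suppression reversed by idazoxan is quicker but less conclusive.

Without new experiments, your student can still write this up as excitation and inhibition of neurons in the A7 region.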